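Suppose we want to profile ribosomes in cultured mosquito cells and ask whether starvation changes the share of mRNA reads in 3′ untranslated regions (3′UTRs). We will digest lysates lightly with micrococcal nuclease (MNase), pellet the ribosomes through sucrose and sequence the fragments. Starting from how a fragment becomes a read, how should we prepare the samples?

Most people would first raise the salt to wash off background. But a read requires a fragment that survives digestion and pellets with ribosomes, and salt is present during digestion. It therefore belongs among the digestion conditions. In human U2OS cells, mild MNase gives more 3′UTR reads at 350 mM salt than at 100 mM, roughly a fifth of mRNA reads, and heavier digestion lowers that share. Labs' results differ, so test your mosquito cells in duplicate: mild at both salts, heavy at 350 mM. Then fix one salt and dose for fed and starved cultures, favoring lower salt or fuller digestion.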